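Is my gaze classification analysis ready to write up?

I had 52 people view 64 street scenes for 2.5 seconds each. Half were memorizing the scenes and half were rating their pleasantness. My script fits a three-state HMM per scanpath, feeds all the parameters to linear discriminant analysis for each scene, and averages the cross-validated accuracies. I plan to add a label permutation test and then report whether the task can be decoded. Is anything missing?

Yes, you need an outer loop over fitting seeds. HMM fitting starts randomly, and with such short recordings, one seed can give a convincing p-value while another gives nothing, even across 64 scenes. Your permutations would reuse the same fits and never reveal that.

1. Write down at least ten seeds, then refit every model under each, with three consistently ordered states.
2. Cut your features to the first principal component, adding others only through nested cross-validation. Estimate scaling, components and the discriminant inside training folds, and never scale the tasks separately.
3. For each seed, reassign task labels among participants about 2,000 times and redo the cross-validation. These runs should average roughly 50%. If they are far higher, hunt for leakage, which surplus features amplify.
4. Publish one row per seed, giving mean and median accuracy, empirical chance and p.

Resist featuring your nicest row. If only some rows are significant, describe the decoding as fragile. Compare fixation counts and durations too, since the task may affect gaze in ways the classifier misses.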